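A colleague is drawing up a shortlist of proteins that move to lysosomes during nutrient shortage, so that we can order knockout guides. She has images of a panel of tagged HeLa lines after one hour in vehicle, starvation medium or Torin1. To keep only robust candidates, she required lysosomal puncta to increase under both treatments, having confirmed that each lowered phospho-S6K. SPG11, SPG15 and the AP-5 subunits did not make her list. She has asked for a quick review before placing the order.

Hold the order, because the filter rejects the very behaviour expected of AP-5/SPG11/SPG15. Starvation recruits this complex, but an hour of mTOR inhibitor drives it below the fed baseline. Requiring an increase under both treatments discards a real nutrient responder, and averaging them could hide it too.

The treatments agree on phospho-S6K while leaving mTORC1 in different places. Starvation releases it from lysosomes. Torin1 traps it there, where it may exclude other Rag-dependent proteins. Rebuild the shortlist as follows.

1. Tabulate expected kinase activity, Rag nucleotide state and mTORC1 location for each treatment, and treat starvation and Torin1 as separate questions.
2. Recount puncta per cell with one threshold across conditions for each line. Include cells with no puncta, and disregard overall brightness, which can appear to rise when protein is released.
3. Within each replicate, divide each treatment's mean by the vehicle mean. **Select candidates on the starvation ratio alone.** This change matters most for the order.
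4. Use the Torin1 ratio as an annotation. A protein that rises with starvation and falls with the drug is a candidate for exclusion by mTORC1. Do not demand that pattern of every Rag partner, since TFEB accumulates on lysosomes with Torin1.
5. Confirm such candidates with an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin. Co-stain mTOR and LAMP1 to verify that mTOR disperses only with starvation.
6. Amplify weak tags with an antibody and establish the floor by RagC knockdown, so that a loss is not mistaken for no response.
7. If the mechanism matters to the project, test whether RAPTOR knockdown prevents the loss. This is only a proposed check. Competition remains uncertain, partly because RAPTOR knockdown alone does not visibly increase SPG15 recruitment.

Order guides from the revised list, and limit its claims to one-hour treatments in HeLa cells.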